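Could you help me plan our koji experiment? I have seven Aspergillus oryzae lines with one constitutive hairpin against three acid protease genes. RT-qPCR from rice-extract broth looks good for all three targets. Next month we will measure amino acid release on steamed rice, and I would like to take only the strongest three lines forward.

Picking the broth winners is usual, but genes silenced there may rebound on solid rice, even beyond wild type. Evidence comes from only a few other fungi, so check yours before choosing. Grow all seven lines, wild type and an empty-vector control on steamed rice in triplicate. At early and established stages, measure each protease transcript separately, normalize to stable fungal references and compare with wild type on rice at that time. Keep lines with all three reduced. If one gene always escapes, redesign the hairpin or narrow your claim.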